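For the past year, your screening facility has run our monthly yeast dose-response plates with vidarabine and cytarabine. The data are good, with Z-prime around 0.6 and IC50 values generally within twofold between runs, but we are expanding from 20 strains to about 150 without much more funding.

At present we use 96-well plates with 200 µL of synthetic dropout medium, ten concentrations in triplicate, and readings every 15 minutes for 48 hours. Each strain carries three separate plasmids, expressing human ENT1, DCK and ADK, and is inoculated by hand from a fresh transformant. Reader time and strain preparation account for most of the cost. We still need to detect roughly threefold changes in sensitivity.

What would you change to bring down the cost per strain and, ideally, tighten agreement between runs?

We would integrate the transgenes and switch to endpoint readings.

1. Put DCK and ADK in one cassette at a neutral locus, removing plasmid copy variation. ENT1 may be unnecessary, since phosphorylation is the main barrier on medium lacking thiamine, adenine, uracil and leucine. If your strains grow on that, pilot with and without ENT1 before omitting it. Recheck the dose range, since expression may fall.
2. Freeze verified clones as single-use arrays, then pin precultures and dilute to a common density.
3. Incubate outside the reader and read before controls saturate, choosing times from your existing curves. Read slow growers later.
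4. Use humidified 384-well plates with 50 µL, eight concentrations in duplicate, medium-filled edges and a reference strain on each plate. Resuspend before reading.

First compare both formats on six strains over three runs, including a known threefold shift. Then report IC50 ratios to the reference and retest shifts of twofold or more with a second clone.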